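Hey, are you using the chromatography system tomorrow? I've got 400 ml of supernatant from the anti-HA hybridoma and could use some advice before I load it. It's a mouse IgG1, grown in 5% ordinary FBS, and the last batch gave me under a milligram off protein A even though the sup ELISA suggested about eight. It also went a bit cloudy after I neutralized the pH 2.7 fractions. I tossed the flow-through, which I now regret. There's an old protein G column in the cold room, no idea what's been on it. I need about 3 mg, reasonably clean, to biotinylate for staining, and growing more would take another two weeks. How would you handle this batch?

I'd use protein G for this batch, and keep every fraction. Mouse IgG1 binds protein A weakly in ordinary supernatant or PBS, so most of your last batch probably went into the flow-through, with some more lost as precipitate after the acid elution.

Use a fresh 1 ml column if you can, since the old one could carry over someone else's antibody. Otherwise, strip it with 0.1 M glycine at pH 2.5, re-equilibrate and check that a blank elution is free of protein. Avoid strong NaOH. Try 10 ml of supernatant first and compare load and flow-through by ELISA.

The catch is that protein G also binds bovine IgG, and your 20 ml of FBS could contribute several milligrams. That's usually tolerable for staining, but it inflates A280 and uses up capacity, so use two 1 ml columns in series or a 5 ml one, and quantify by mouse-specific ELISA. Filter the supernatant, adjust to pH 7 and load at about 1 ml/min, or overnight in the cold. Wash with PBS to baseline, then elute with 0.1 M glycine at pH 2.7, collecting 1 ml fractions into tubes already containing about 100 μl of 1 M Tris at pH 8.5. Check that ratio gives a neutral pH beforehand, mix immediately and spin out any haze.

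If the antibody still precipitates or protein G looks dodgy, go back to protein A with the supernatant adjusted to pH 8.5 to 9 and about 3 M NaCl. Wash in the same conditions and elute with citrate at pH 5 to 6, followed by pH 4. That's gentler and generally brings less bovine IgG along. An anti-mouse kappa resin is the better option if you need it free of bovine IgG.

Exchange promptly into PBS, because Tris and glycine quench NHS biotin, and label at 1 to 2 mg/ml with a 20-fold molar excess. I'd also start another flask now, in low-IgG serum, as insurance.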